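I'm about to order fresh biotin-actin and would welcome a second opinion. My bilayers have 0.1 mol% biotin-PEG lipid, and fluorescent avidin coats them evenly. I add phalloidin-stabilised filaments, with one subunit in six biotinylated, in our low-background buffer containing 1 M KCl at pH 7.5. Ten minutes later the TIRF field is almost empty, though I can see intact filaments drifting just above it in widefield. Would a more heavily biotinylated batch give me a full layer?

The usual approach is to suppress sticking with salt and rely on biotin for capture, but on avidin the salt suppresses capture too. Positive avidin pulls negative actin within binding range, and 1 M KCl screens that pull. Try changing the buffer before ordering anything.

1. Saturate a fresh bilayer with avidin and rinse into 50 mM KCl. If high salt is essential, substitute neutravidin.
2. Add your existing filaments at 10–100 nM actin through a cut tip. Repeat every ten minutes until coverage plateaus, normally within two to five doses.
3. Wash with five to ten chamber volumes at the loading salt.
4. Confirm that TIRF shows fixed lines, and use widefield to spot loosely anchored filaments.
5. Test unbiotinylated filaments in parallel. If many remain, use neutravidin.
6. Recheck attachment in your imaging buffer, since later salt changes can affect it.

Support for this remedy is mostly qualitative, and better coverage does not demonstrate binding through biotin, so do not skip the fifth step.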